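Can a faster mill make coarser powder? It can when dried root is ground under liquid nitrogen by a magnetically driven impactor. At the top rate, the field possibly reverses before each stroke finishes, softening the blows. As with many processes, the best output comes partway up the dial.

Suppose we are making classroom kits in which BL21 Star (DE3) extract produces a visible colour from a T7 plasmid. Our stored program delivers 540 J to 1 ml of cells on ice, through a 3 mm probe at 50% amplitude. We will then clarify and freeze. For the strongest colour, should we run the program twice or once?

| Mill | Extract |
|---|---|
| Impact rate | Sonication energy |
| Intermediate rate | One run, 540 J/ml |
| Top rate | Two runs, 1,080 J/ml |
| Coarser powder | Less protein made |

Two runs should give paler kits. The mechanism differs from the mill's, and may involve interfering debris and nucleic acids.

The remedy differs too. Extra grinding cannot repair the powder, but over-sonicated extract responds to run-off, a warm incubation after clarification. The rule that this strain can skip run-off holds at about 540 J/ml and reverses at double that, even for T7 expression. Run the program once and freeze directly. If a tube goes through twice, give its supernatant an hour at 37°C and a second spin before freezing.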